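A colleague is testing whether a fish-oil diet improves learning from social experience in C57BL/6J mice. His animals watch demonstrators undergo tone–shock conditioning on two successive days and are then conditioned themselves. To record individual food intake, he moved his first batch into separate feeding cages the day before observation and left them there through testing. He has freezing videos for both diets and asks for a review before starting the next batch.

The feeding cages are the main thing to change. In this strain, living alone from just a day before observation weakens the observer's later fear acquisition. Treating both diets alike keeps the comparison balanced, but may shrink the very benefit he wants to study.

He should record intake per cage and keep stable groups of about four for two to four weeks, with several cages per diet. Observers should rejoin their cagemates between sessions and wait alone for only about 15 minutes after the last observation.

After five tone-only trials and five pairings, he should calculate 100 × immobile time ÷ scored time, excluding the shocks. Trials 7–10 show direct acquisition, where isolation matters most. Each diet needs equally housed and primed controls whose demonstrators get tones alone or unpaired shocks.

The first batch describes isolated mice and should be analyzed separately. Support for the housing effect is limited and comes from young animals. He can check it in his colony by crossing housing with observation and testing the interaction.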